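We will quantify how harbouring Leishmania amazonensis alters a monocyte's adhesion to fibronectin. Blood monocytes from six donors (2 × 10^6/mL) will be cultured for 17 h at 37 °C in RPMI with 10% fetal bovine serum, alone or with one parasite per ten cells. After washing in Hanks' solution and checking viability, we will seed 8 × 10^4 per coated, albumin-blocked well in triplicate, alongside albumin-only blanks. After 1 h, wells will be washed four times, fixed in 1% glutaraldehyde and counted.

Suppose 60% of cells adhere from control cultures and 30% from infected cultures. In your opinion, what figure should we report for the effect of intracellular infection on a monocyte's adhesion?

The tempting figure is a 50% reduction in adhesion. However, one parasite per ten cells infects at most roughly 10% of monocytes, or somewhat more if parasites divide overnight. Even if that tenth all stopped adhering, adhesion would fall only from 60% to about 54%. Reaching 30% requires at least half the cells to be affected, so uninfected neighbours must be changing too, plausibly through substances released by parasites or infected cells. To separate these effects, use labelled parasites, score infected and uninfected cells before and after adhesion, and test cell-free conditioned medium.

Report that parasite exposure halved adhesion across the culture. These data provide no figure for intracellular infection itself.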